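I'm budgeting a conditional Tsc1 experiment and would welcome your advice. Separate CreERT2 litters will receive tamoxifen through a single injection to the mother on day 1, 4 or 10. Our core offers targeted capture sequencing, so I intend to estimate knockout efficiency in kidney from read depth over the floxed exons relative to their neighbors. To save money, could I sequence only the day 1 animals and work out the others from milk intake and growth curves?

Budget for measuring Tsc1 at all three ages. Apparent deletion after milk delivery can shrink far faster than those curves predict. For Pkd1, expect only about 1% after week one; your locus may differ, so pilot it with that sensitivity. Read depth is unlikely to reveal so small a loss, and any persisting circles of excised DNA will contribute reads as though nothing was deleted. Add a digital PCR assay for the recombined junction, calibrate it against known mixtures down to below 1%, and apply it to every induction day and to uninduced controls.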